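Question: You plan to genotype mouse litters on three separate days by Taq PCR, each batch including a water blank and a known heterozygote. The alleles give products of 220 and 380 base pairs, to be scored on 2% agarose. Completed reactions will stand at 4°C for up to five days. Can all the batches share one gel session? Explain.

Model answer: Contamination is the usual concern, but each batch has a blank to reveal it. Less obviously, enzyme and product remain together during a delay, which can allow the original molecule to be converted. The enzyme ACE2, for instance, probably removes its own purification tag while sitting in culture. Here, Taq probably can add a second untemplated base to A-tailed product even when refrigerated, causing miscalls in capillary typing at single-base resolution.

These alleles, however, differ by 160 base pairs, and the gel cannot resolve one added base. Even complete conversion would leave every genotype unchanged. Refrigerate the reactions as planned, run them together, and score the bands against the ladder and heterozygote.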